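The rab-3 promoter is supposed to confine gene silencing to a worm's neurons, so that we can learn where a gene affects lifespan. But as adults age, it can switch on in the intestine too. An effect attributed to neurons might then come from the gut.

Or take antibody beads for isolating astrocytes from young mouse brain. Myelin-lineage cells come along, probably because some bear the same antigen, and their transcripts get ascribed to astrocytes. Both tools reach more cells than their reputations suggest.

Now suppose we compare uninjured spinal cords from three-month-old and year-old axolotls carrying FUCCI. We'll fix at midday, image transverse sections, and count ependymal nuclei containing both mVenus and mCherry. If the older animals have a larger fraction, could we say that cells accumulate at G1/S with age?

The colour pair is our promoter or antibody, and the unexpected recruits are cells at G2/M, which can also carry both colours in this reporter. We might blame the entry to replication for a holdup before division. Other labs report mixed results, so we must look in our own animals.

Supply EdU up to fixation, outlasting G2 plus M, about nine hours in cord. Identify mitoses by chromatin. Among the remaining double positives, unlabelled nuclei are G1/S, having yet to copy detectable DNA, and labelled nuclei are G2/M. Trust that split only if, at both ages, mitoses are labelled and mVenus-only nuclei are essentially unlabelled.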